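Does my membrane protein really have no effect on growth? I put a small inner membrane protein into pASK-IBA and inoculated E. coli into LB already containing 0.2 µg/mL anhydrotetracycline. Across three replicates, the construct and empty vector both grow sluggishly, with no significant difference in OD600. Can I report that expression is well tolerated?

Rerun it, withholding inducer until OD600 0.5. Adding anhydrotetracycline from the outset can inhibit empty-vector cells, so your sluggish reference may be concealing a real effect.

At 0.5, divide each replicate between your usual dose and solvent. Two hours later, calculate doublings as log2(final OD / OD at splitting). Your protein is inhibitory if induction costs the construct more doublings than it costs the vector.

This timing has only narrow support, so verify that the vector now grows equally well in both halves. Otherwise, use less inducer and confirm expression.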